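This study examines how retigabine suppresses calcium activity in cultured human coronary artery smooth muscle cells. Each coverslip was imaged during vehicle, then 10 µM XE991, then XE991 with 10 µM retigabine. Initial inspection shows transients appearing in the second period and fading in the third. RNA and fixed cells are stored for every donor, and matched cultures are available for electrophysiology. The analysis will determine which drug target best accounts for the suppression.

Most analysts would first treat the XE991 period as free of Kv7 current and assign any later drug effect to another target. We will test that premise, because the dose only partly inhibits Kv7.5-containing channels. Retigabine can drive their remaining current above control, while it restores very little through Kv7.4.

1. We will establish subunit expression for each donor by quantitative PCR. Immunostaining will provide support, without quantitative comparisons of brightness between antibodies. Dominant Kv7.5 will predict substantial rescue and dominant Kv7.4 little. Kv7.1 offers none, since retigabine does not activate it.

2. We will estimate the unblocked fraction as u = 1/(1 + concentration/IC50), taking IC50 as 1–5 µM for Kv7.1–7.4 and about 60 µM for Kv7.5. Measured inhibition will take precedence, as the formula can overstate surviving Kv7.5 current.

3. We will multiply u by retigabine's fold enhancement at the relevant voltage. A product near or above one will be a rough prediction of reversal through Kv7.

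4. The primary outcome will be recovery under voltage clamp, (Ir − Ix)/(Iv − Ix), where Iv is current in vehicle, Ix in XE991 and Ir in both drugs. One denotes full rescue. Transfected Kv7.4 will serve as the sensitive comparator, and a Kv7.5 reference will be coexpressed with Kv7.3 if it expresses poorly alone.

5. We will record membrane potential together with calcium. Rescue predicts repolarization as transients cease, with a weaker effect as block deepens.

We will attribute suppression to another target, such as calcium channels, only if it survives verified near-complete block. Findings differ among laboratories, and the expectation of rescue rests on transfected heteromers at −20 mV, so we will check it in each donor's cells near their resting potential. Demonstrated rescue will be reported as a likely explanation that leaves additional actions possible.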